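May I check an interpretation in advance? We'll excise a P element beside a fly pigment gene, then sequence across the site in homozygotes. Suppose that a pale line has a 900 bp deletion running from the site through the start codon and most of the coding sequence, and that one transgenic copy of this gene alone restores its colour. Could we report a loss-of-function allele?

A reviewer's first thought would be damage to a neighbouring gene, but rescue by this gene alone answers that. You are also reading only around a repaired break, which leaves more remote changes unseen. With P elements, an apparently perfect excision can conceal a small indel 1–2 kb off, probably made during repair. That is why a locally clean line needs its whole gene and flanks compared with the parental chromosome.

The mistake in such cases is to acquit a gene because no lesion was found. Your line would have a lesion that removes most of the coding sequence and fully accounts for the pale colour. Ordinary breakpoint sequencing and rescue are sufficient here, so give the deletion's coordinates, show the rescue and report the allele.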